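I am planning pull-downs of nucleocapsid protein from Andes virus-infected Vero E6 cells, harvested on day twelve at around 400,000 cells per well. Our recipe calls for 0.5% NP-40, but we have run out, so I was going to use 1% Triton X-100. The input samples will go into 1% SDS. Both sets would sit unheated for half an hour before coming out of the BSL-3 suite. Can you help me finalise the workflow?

Reorder the NP-40 and use it at 0.5% for 30 minutes for both sets. Your SDS inputs may seem the safer tubes, but you should expect them to be infectious. SDS readily inactivates free hantavirus, yet without heat it can fail on infected cells. Triton can fail too, however similarly it behaves to NP-40 in a pull-down.

NP-40 has not been widely verified for this purpose, so check your exact recipe before anything leaves the suite. Lyse replicate day-twelve wells at your top cell count in the smallest volume you will use. Perform two cycles of dilution and 100-kDa ultrafiltration, then put the retained material on fresh cells for at least 7–9 days, with extra passages if possible. Look for virus in the medium by immunostained plaque assay.

Alongside these, process infected cells given only saline, and spike a little virus into processed uninfected lysate. Growth in both shows that handling losses or leftover detergent are unlikely to explain a negative. Abandon the treatment if even one treated well yields virus. Otherwise, submit the results for biosafety approval.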